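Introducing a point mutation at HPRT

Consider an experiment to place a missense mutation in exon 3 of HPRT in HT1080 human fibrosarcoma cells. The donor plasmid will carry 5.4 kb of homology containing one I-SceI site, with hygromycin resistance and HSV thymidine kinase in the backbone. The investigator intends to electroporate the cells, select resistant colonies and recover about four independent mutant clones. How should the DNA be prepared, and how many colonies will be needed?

The most important choice is to deliver the donor as a circle and have I-SceI cut it inside the cell. Because free ends promote recombination, digestion before electroporation seems sensible. In this system, however, it yields only about a third as many resistant colonies per viable cell, and targeted clones are rarer among them or absent. Faster degradation and poorer nuclear entry are possible explanations. The nuclease is still needed, as supplying it raises targeting by circular donor about tenfold.

**Design the donor.** Mutations close to the cut are often lost. A fifth to a third of targeted clones retain an edit 0.3 to 0.55 kb away, and about two thirds retain one at 1.2 kb, though the side on which the cut lies may contribute. Cutting at 1.2 kb also targets less often than cutting at 0.55 kb. Choose a separation of roughly 0.5 to 1.2 kb, within which the optimum remains open.

**Deliver and select.** Combine 10 micrograms of circular donor with 12.6 to 13.3 micrograms of a plasmid encoding nuclear-localized I-SceI. Electroporate in 0.8 mL, allow recovery and apply hygromycin.

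**Set the scale.** Around one resistant colony in a thousand is targeted. If a third of these keep the mutation, four mutants require about 4 × 3 × 1,000 = 12,000 colonies. If a fifth keep it, the figure is 20,000.

**Verify the clones.** The entire plasmid integrates, duplicating the homologous region. Amplify across both junctions, show that the unmodified single-copy locus has disappeared, and sequence exon 3.

**Remove the backbone.** Ganciclovir selects for loss of thymidine kinase, but only a minority of survivors have shed the backbone while retaining the mutation. Pick plenty of survivors from each targeted clone, repeat the PCR and sequencing, and bank those that pass both tests.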